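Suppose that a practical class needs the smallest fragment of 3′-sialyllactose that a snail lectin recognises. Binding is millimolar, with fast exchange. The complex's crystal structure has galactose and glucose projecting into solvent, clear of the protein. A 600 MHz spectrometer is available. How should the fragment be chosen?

Saturation transfer difference (STD) NMR would identify residues to keep, but discarding the rest means trusting silence. That is risky whenever a signal needs something beyond contact. In proximity labelling, for instance, a true neighbour stays faint if it accepts the biotin tag poorly. In STD, a galactose can be required for binding while its resolved protons lie too far from the protein to respond.

That error needs an inner sugar that touches the protein, and this structure shows none. The ordinary reading therefore holds. Record STD with 40 µM lectin, 2 mM trisaccharide and 2 s saturation at 288 K. Expect sialic acid to dominate, and give the class its α-methyl glycoside, which preserves the parent's anomeric configuration.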